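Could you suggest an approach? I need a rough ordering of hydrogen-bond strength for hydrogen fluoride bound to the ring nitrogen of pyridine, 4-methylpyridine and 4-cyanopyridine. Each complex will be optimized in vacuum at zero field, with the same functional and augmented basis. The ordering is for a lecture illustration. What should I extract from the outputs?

The obvious candidate is H···N length, which means letting one distance speak for an energy. That becomes unsafe when an outside influence changes binding without moving the partners. An applied field does so in the water dimer, whose contact holds nearly steady as it strengthens, so strength there must come from energies against monomers in the same field.

Your complexes have no such field acting on them. They also share a donor and an acceptor site, and differ only by a remote substituent, which is the textbook setting for shorter meaning stronger.

Read off the three H···N distances and rank the shortest as the strongest. That is enough for your lecture.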